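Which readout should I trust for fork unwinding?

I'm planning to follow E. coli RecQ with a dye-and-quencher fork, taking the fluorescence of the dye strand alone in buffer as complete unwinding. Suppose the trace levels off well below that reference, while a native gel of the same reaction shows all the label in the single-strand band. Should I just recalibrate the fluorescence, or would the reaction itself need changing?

Recalibrate. The reaction would need attention if a good share of the fork were still duplex at the plateau. In that case I would compare mixing orders before blaming the enzyme, because yeast Hrq1 unwinds around twice as much short fork when given ATP ahead of DNA as when given DNA ahead of ATP. That makes it worth a check with other helicases.

In your scenario, though, the gel shows no duplex left. No change of order can release more strands, so the shortfall lies in converting brightness into fraction unwound. A lone strand in plain buffer need not be as bright as the same strand among protein and nucleotide.

Make a new reference with the dye strand at its assay concentration in the full reaction mixture, including enzyme and ATP but omitting the quencher strand. Read it at the same temperature and gain, and call that Fss. With F0 as the intact-fork baseline, the fraction unwound is (F − F0)/(Fss − F0). Rescale your traces this way and keep your present order of addition.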